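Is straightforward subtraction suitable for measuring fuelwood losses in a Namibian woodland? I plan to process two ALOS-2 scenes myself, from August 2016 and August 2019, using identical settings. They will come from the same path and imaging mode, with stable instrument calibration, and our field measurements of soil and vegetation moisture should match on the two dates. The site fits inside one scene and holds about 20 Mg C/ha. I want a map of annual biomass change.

Process both scenes identically to calibrated, terrain-corrected backscatter and align them accurately, because this preserves the match you have built into the design. Then subtraction is appropriate.

False change is a concern with annual mosaics, which join paths from different dates, carry provider adjustments and may span successive sensors. There, stripes and offsets can resemble biomass change, and moisture correction alone may leave some behind. The default in that case is cross-calibration and screened multi-year composites, checked against plain averaging.

You have one stable sensor, one path and your own processing, with season and measured moisture matched. That leaves no path seams, mosaic adjustments or offset between sensors to remove.

Average the cross-polarised backscatter in linear power to one-hectare cells to reduce speckle. Apply the same locally calibrated biomass equation to both dates, and calculate (2019 biomass − 2016 biomass) / 3. Your woodland is well below the saturation range of around 50–75 Mg C/ha. Go ahead with the two scenes, and report annual change with the usual uncertainty from speckle and the biomass equation.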